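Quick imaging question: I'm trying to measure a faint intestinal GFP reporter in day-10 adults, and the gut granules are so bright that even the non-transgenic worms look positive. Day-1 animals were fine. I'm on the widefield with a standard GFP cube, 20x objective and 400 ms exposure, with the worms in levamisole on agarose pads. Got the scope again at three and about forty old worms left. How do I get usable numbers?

Gut granule autofluorescence builds with age, so your best bet today is to measure it in a second channel and subtract it. Longer exposures will just brighten both signals.

Before three, check the cube's emission filter. If it's long-pass (granules look yellow through the eyepieces), borrow a band-pass, ideally a narrow one around 510/20, which rejects much of the granule light.

At the scope:

- Start with about five reporter worms and five day-10 non-transgenics, saving the rest until you know this works.
- Mount small batches and image within 10 to 15 minutes. Skip damaged or dying worms, whose autofluorescence surges.
- Focus in brightfield, then take GFP followed by DAPI in the same plane. Granules are bright in DAPI, while GFP contributes little. Try the red cube too, and keep whichever best tracks the green signal in controls.
- Keep lamp, gain and exposures fixed, with no saturated pixels.

Subtract the pad background and measure the same gut region in every worm. In the non-transgenics, fit green intensity against the second channel, then use that line to predict and subtract each reporter worm's autofluorescence. If the fit is poor, use the second channel to mask the granules in Fiji and measure the cytoplasm between them, or just the nuclei if your reporter is nuclear.

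If the pilot reporters sit clearly above the corrected controls, image the rest, aiming for 15 or more per group. If they overlap, check a young reporter worm to confirm the setup works, since expression may really have fallen by day 10. Then save the remaining animals for a confocal, using 488 nm excitation with a 500 to 520 nm window or spectral unmixing.

For the next cohort, an anti-GFP western or qPCR for gfp avoids autofluorescence entirely. Either way, give each age its own non-transgenic controls, because a day-1 correction won't hold at day 10.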